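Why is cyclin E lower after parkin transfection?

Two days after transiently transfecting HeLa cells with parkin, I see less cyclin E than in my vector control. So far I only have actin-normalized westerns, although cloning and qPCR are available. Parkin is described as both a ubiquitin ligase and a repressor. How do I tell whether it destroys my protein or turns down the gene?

Best answer: Ask whether parkin still works when you move it away from the gene. Put a nuclear export signal (NES) on the N terminus and leave the active site alone. The familiar C431S control can knock out repression too, so rescue with it would not establish degradation.

Transfect empty vector (EV), wild type (WT) and the fusion, reducing WT plasmid until the parkin bands match. Check nuclear/(nuclear + cytoplasmic) signal by imaging and fractionation. Some nuclear signal will remain.

Your cyclin E bands then give R = (EV − NES)/(EV − WT). If R is close to zero, the effect needs nuclear parkin. If it reaches one, something cytoplasmic, probably degradation, is sufficient, although WT could still repress. Middle values mean both mechanisms or partial export. Use qPCR to see whether WT lowers the transcript and the fusion stops doing so.

Cyclin E is largely nuclear, and degradation there would also vanish on export. Evidence for this trick is also slim and comes from stable expression. Back up your assignment with promoter ChIP, a reporter missing the binding site, co-IP and a cycloheximide chase.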